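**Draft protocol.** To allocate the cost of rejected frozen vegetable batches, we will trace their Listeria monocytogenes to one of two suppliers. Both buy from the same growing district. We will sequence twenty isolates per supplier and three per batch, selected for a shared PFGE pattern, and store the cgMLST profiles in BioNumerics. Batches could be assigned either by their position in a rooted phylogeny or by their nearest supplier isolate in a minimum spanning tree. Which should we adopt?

**Comments.** The candidate origins may hold very closely related populations, each with variety of its own. Whenever variation within groups rivals the separation between them, the shortest link can cross the boundary. Two little-changed samples from different groups simply have fewer differences than either has from a much-changed sibling.

Here, one supplier's isolate may be the closest match to a batch contaminated by the other. We would bill the wrong company and leave the real source uncorrected. An allele cutoff or UPGMA can make the same mistake, and minimum spanning trees can stay ambiguous even with whole-genome data.

Adopt the rooted phylogeny and assign by clade. Neighbor joining can separate close outsiders, although the evidence is too limited to rely on it alone.

1. Add known unrelated PFGE matches and an outgroup of the same sequence type with a different pattern.
2. Run assembly-based and assembly-free calling, use the summary calls, and ignore missing loci pairwise.
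3. Build and root a neighbor-joining tree, checking that unrelated isolates fall outside each supplier's clade.
4. Assign batches provisionally to the clade containing them. Leave them unassigned if the suppliers don't separate.
5. Confirm every assignment with whole-genome MLST or SNPs, however short the distance, and check lot records before billing.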